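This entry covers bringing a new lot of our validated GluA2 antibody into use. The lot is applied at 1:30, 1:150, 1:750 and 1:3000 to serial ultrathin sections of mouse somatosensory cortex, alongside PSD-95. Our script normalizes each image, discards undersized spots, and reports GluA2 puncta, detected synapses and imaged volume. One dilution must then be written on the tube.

1. Select a dilution that keeps synapse density (detected synapses ÷ volume) near its highest value, because a hundredfold dilution can cost roughly half to nine-tenths of detections.
2. Sacrifice density only for a large gain in synaptic fraction (detected synapses ÷ GluA2 puncta). Both counts shrink together, so an overdiluted stain usually looks just as specific.
3. Use that fraction mainly to compare GluA2 antibodies, since it depends little on concentration.
4. Plot both measures for each lot, because this pattern rests on limited evidence.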